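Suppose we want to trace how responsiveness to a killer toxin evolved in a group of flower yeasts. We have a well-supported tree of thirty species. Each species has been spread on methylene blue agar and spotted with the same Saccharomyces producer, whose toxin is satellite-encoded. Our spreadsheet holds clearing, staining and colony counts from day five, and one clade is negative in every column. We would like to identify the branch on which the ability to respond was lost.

The natural first move is to code that clade as zero and reconstruct the ancestors. But consider what zero means. Every column asks whether cells died or stopped growing. A yeast may do neither and still respond, slowly building a raised white halo enriched in elongated cells. Your supposed loss could be a switch to another kind of response. So we must establish the zeros before touching the tree.

First, make a matched control. Grow the producer on rich medium with about 5 µM cycloheximide, and verify that it has lost its satellite double-stranded RNA and no longer kills a sensitive lawn. Spot it alongside its parent.

Second, score clearing and staining on day five, and keep incubating. Record white or raised rings separately, even when they resemble heavy growth. Let a known halo-forming pair tell you when to stop. Otherwise, looking every two days for a fortnight is a sensible, unvalidated start.

Third, and this is what our spreadsheet most needs, examine the cells. Collect lawn into buffered saline from the ring, or the spot's margin if there is no ring, from beside the control, and from far away. In a counting chamber, apply one definition of elongation and divide elongated cells by normal cells.

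Fourth, dilute to 1,000 cells/mL, plate 100 µL, and count after three days. The ring count divided by the distant count is relative viability. You need this because halos can also accompany killing.

Fifth, compare about ten independent replicates, with Welch's t-test if variances differ. Nutrients and temperature alter shape too, so a halo counts only if the cured strain lacks it.

Now map inhibition, death and shape change as three characters, coding unexamined shapes as missing. Evidence for these halos is narrow, and our clade may show none. Only these checks can tell us whether there is a loss to explain.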